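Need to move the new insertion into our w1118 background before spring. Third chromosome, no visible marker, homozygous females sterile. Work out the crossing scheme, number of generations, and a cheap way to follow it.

Backcross heterozygous females to w1118 males for six generations, following the insertion by PCR. The carriers need to be female because males don't recombine, and recessive sterility won't affect them. At about two weeks per generation at 25°C, allow four to five months including the first cross and final balancing.

First cross insertion males to w1118 virgins, which brings in your stock's mitochondria. Collect virgin carrier daughters (the non-balancer ones, if the stock is balanced) and cross them to w1118 males. In each later generation, set up 10 to 12 single virgins with two or three w1118 males each. Once larvae appear, genotype the mothers and keep the positive vials, which should be about half. Maintain two or three independent lines, and hold the previous generation at 18°C as insurance.

For genotyping, squash each fly in 50 µl of standard squishing buffer with 200 µg/ml proteinase K, incubate for 30 minutes at 37°C, inactivate for 3 minutes at 95°C, and use 1 µl per PCR. Two flanking primers and one inside the insertion, designed to give different band sizes, distinguish all three genotypes and reveal failed reactions. If the site is unmapped, use an internal pair plus a control amplicon. Check first whether the construct carries mini-white hidden by a w+ X, since you could then just follow eye color.

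To finish, cross single carrier males to TM3 or TM6B virgins, genotype the fathers, then intercross PCR-confirmed insertion/balancer offspring. Start crossing the balancer into your w1118 now, or this step will bring foreign chromosomes back in. Keep the stock balanced, and retest the sterility in case it came from a second mutation.

Six backcrosses replace about 99% of the unlinked background, although roughly 15 cM on each side of the insertion will typically remain. If time is short, five will do for most purposes, while for lifespan or behavior I would go to eight or ten.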